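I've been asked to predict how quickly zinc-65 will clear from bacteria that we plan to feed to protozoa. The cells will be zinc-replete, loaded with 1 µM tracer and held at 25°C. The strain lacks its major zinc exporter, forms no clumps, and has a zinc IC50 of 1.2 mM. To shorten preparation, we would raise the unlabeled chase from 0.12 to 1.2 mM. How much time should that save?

I notice that I'm treating the added solution as bookkeeping, although living cells have to cope with it. Whatever is applied to follow a process can also change it, often without obvious sickness. The stain SiR-actin can deform the cells it outlines, probably by stabilising their filaments, even as they divide on time.

Our added solution would bring zinc up to the concentration that halves growth. The direction isn't something I could deduce from the stain, but in strains like ours such a chase can reduce initial tracer efflux by about 40%. Probably the surplus inhibits the cells, or competes with internal label for export. I should predict no saving, and possibly a delay. We might also serve the protozoa zinc-laden food without the counter ever showing it.

A stronger chase is a bigger dose of metal, so I'll keep 0.12 mM, a tenth of the IC50, as the starting point. I'll compare it with 0.4 and 1.2 mM and an unchased control, measuring total cellular zinc by ICP-MS before and after. If clearance slows as total zinc soars, I'll reject that dose and base the preparation time on a lower one.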